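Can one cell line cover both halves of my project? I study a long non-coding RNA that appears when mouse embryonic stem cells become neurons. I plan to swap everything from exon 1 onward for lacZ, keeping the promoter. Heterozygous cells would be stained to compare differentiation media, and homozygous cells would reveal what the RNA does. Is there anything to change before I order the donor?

Order two donors, because complete removal and faithful reporting can conflict. Hotair's near-complete replacement gives a knockout phenotype without reporting, despite retaining the promoter, while its exon 2 allele does both. Failure is directly documented only there, so yours might work.

For staining, preserve exon 1 and intron 1, and give lacZ its own start codon and Kozak consensus. Keep the full deletion as the surer null, since leftover RNA could function, and compare their phenotypes. Before ranking media, check staining against endogenous RNA in identically differentiated wild-type cells.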